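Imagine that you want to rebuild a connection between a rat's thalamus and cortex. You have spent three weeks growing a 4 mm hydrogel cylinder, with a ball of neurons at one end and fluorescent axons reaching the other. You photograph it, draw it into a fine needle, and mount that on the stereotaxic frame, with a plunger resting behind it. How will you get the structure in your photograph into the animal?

Most of you would hold the plunger still and withdraw the needle. But consider the journey down, when brain can crowd into the opening and pack those axons together.

So first dress the needle in a tight, sterile plastic sleeve, closed by a 0.5 mm heat seal with three lengthwise slits. Descend, clamp the needle, and pull the sleeve up to burst the seal. Now withdraw both over your stationary plunger. The supporting observations are few, so confirm it yourself by comparing freshly implanted grafts with their photographs.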